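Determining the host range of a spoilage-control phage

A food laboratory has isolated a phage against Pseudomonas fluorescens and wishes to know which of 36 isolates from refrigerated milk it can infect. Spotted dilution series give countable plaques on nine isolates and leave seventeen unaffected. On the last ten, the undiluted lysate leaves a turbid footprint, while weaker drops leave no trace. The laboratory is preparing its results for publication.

Turbid footprints arise in several ways. Concentrated lysate may damage cells or digest their surface polysaccharides without yielding new phage. Alternatively, the phage may reproduce but spread too slowly to form plaques before the lawn matures. Rejecting all ten isolates thus risks understating host range, while accepting them all risks overstating it.

Test each in liquid. Add about 0.1 phage per cell to an exponential-phase culture, take a starting titre, and shake for 24 hours at the isolate's growth temperature. Remove the cells and titrate on the propagation strain. Include phage in sterile medium as a baseline, phage with its propagation strain as a positive control, and the isolate alone to detect resident phages.

Compute log10(final titre / starting titre) for at least two independent experiments in duplicate. Isolates with a consistent increase beyond titration error and baseline change join the host range, labelled "amplified in broth without forming plaques". Expect a minority to qualify, although evidence on the frequency is thin. Whether the phage suppresses their growth requires separate killing curves.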